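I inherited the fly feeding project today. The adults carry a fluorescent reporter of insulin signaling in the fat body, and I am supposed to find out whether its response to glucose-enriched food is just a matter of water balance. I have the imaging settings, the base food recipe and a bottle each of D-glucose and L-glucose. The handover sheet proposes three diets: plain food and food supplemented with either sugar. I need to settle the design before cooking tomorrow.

If both sugars shift the signal, what could I conclude? I couldn't blame osmolarity, because L-glucose keeps glucose's reactivity and might act without being metabolized. I don't know whether it does for this reporter. So I'll cook a fourth diet with equimolar sorbitol, run everything together and estimate each sugar's difference from sorbitol with a confidence interval. Three matching responses would point me toward osmolarity. If both sugars differ from sorbitol while it stays at baseline, I'll favor glucose itself. L-glucose stays in to tell me whether metabolism is required.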